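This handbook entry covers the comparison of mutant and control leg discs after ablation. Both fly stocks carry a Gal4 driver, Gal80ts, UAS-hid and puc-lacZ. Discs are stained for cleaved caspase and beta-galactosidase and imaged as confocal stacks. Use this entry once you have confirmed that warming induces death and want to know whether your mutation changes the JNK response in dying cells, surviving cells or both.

1. Pair a short pulse with a recovery period. Grow larvae at 18 °C, hold them at 30 °C for 6 h, and dissect after another 6 h at 18 °C. In wing discs, this shows puc-lacZ in dying and surviving cells alike. Without recovery, little reporter has accumulated. With a 16 h pulse plus recovery, dying cells have largely lost it, probably through apoptosis itself. They could then look negative in both genotypes, hiding a real difference. Visibility in dying cells takes priority over the amount of killing.

2. Prepare two controls for each genotype. Discs fixed as the pulse ends show the state before recovery. Identically shifted discs without hid show normal reporter expression and any effect of temperature.

3. Pilot recoveries of 0, 6, 12 and 24 h. The starting schedule rests on qualitative wing disc imaging and may not fit leg discs. Repeat this series whenever the driver or reporter changes, because the signal can rise and fade within a day.

4. Correct the timing before comparing genotypes. When caspase is active but reporter is at baseline, prolong recovery first. When death is heavy and only survivors are labeled, shorten the pulse. Neither pattern alone shows that dying cells failed to activate JNK.

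5. Express GFP in the driver domain and score it apart from caspase. GFP persists through recovery and identifies survivors that expressed Hid. Their reporter signal may reflect their own Hid, so it is not proof of a message from dying cells.

6. Use the same schedule for both genotypes and report it in full. The effects of pulse length and cooling have not been separated from elapsed time. Establish timing afresh for direct readouts such as phospho-JNK. Do not expect the late signal loss with p35, because undead cells keep expressing the reporter.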